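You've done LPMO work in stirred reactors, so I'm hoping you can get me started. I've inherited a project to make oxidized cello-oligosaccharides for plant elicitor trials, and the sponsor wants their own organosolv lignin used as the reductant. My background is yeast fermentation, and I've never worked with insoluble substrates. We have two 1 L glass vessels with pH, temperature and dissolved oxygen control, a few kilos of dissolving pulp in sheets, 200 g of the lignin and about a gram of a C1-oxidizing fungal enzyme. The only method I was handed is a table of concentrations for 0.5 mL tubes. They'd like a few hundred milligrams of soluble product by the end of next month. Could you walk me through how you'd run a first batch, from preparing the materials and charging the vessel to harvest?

I haven't run reactors myself, but I'd start with 600 mL containing 12 g pulp, 3 g lignin and 50 mg enzyme. Try that recipe at 20 mL first, beside your table's conditions and a 1 mM ascorbate control.

Soak torn pulp overnight and blend until no lumps remain. Grind the lignin finely, expecting it to stay mostly undissolved. Keep it dry and unwashed, since its soluble phenolics appear to carry the electrons. Unless already loaded, give the enzyme equimolar copper sulfate for 30 minutes.

Autoclave the pulp in the vessel in 10 mM phosphate, keeping salt low for the plants. Cool and hold at pH 6.5 and 30 °C. Stir at around 300 rpm, enough to keep everything moving, then add the lignin and filter-sterilized enzyme together, because leaving lignin and pulp warm for a day beforehand can lower yield. That may not hold for every system, so if you need to charge ahead, compare held and fresh mixtures at 20 mL. Keep oxygen above 30% air saturation through the headspace, since sparging causes foaming.

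Sample twice daily with cut tips for HPAEC-PAD. If production stalls, test extra lignin and extra enzyme separately on aliquots, and feed whichever works. If it's slow throughout, try feeding peroxide at 25 to 50 µM per hour.

Harvest at the plateau, probably two to three days. Filter, wash the cake, remove enzyme with a 10 kDa membrane and freeze-dry the permeate. Quantify product by analysis, since the powder includes salt. Solubilizing 1% gives only 120 mg, so plan several batches. Run the second vessel without enzyme as the plant control, because lignin leachates can trigger defenses themselves.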